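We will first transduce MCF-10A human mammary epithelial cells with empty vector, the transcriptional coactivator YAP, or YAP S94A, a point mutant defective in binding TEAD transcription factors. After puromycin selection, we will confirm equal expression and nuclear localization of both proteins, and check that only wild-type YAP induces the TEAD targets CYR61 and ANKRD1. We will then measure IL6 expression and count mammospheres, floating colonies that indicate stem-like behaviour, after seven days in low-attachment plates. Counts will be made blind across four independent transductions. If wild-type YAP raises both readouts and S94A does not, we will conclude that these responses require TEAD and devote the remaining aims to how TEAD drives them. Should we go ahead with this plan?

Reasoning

The inference rests on S94A having lost TEAD binding and nothing else that matters. How safe is that? Serine 94 lies in the surface that contacts TEAD, and replacing it removes important hydrogen bonds. But one protein surface can serve several partners, and YAP works with other transcription factors. If the substitution also weakened one of those contacts, IL6 induction and sphere formation could both fail for a reason other than TEAD. Even a partial loss could be magnified, because IL6 can reinforce its own signalling and a sphere is counted only after growth passes a size threshold.

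Would the planned checks separate those explanations? Equal expression and nuclear localization rule out an unstable or misplaced protein. Failure to induce CYR61 and ANKRD1 shows that TEAD activity is lost, but says nothing about what else is lost. The two readouts are not independent confirmation either, since IL6 may itself promote spheres. Both explanations predict exactly the same results.

What if S94A retains a little TEAD binding? Overexpression could magnify that, but it would make the mutant resemble wild type. It cannot produce the contrast being proposed, and the target genes would reveal it, so I can set that aside.

Could clumping or variation between infections create the sphere difference? Aggregation can inflate counts, but blind scoring across four transductions, with an empty-vector baseline, is reasonable protection against bias and chance. Neither issue changes which partner is responsible.

Run the comparison, but do not commit the remaining aims on that result alone. TEAD dependence is plausible, perhaps more likely than not, yet the risk of misattribution is too large to build a project on. Add one direct test by depleting the expressed TEAD family members in cells carrying wild-type YAP, confirming that CYR61 and ANKRD1 induction collapses. If IL6 and spheres fall too, pursue TEAD. If they persist, the S94A result points towards another partner, and the aims should follow that lead.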